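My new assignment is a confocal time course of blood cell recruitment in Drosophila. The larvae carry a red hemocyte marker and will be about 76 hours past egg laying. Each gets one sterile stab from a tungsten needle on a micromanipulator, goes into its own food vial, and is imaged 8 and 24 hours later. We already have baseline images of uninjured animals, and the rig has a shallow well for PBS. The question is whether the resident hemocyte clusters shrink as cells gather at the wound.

I must cover each larva with mineral oil before the needle goes in. The manipulator controls where the hole is made, but the body is still under pressure, and in PBS it regularly pushes gut and fat body through the opening. I would lose animals from the series and risk imaging hemocytes responding to damaged organs.

In place of the well, I will set a 50 µL oil pool on roughly eight layers of parafilm. The tip should be around 1 µm and enter laterally at abdominal segment 7 or 8. Each larva then spends ten minutes on ice, still in its oil, before going to its vial. Chilling probably quiets contractions while sealing starts. Uninjured animals need identical oil and cold exposure, so I will collect fresh control images.

I have only qualitative experience to go on for yield. A practice batch, scored for protrusions after chilling and survival next morning, will tell me how many to stage. If tissue often escapes, I will check oil coverage and then depth. Only intact larvae with melanized clots will count as wounded.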